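When two routes lead to one result, closing either may appear to change nothing.

In Arabidopsis, a silencing RNA made in veins bleaches nearby tissue. Mutants with poor cell-to-cell transport can still bleach, probably because sap and a less affected set of channels also carry the RNA.

In animal cells, lamin proteins stay at the nuclear rim both by assembling together and through a fatty anchor. An assembly defect can remain hidden until the anchor is removed too.

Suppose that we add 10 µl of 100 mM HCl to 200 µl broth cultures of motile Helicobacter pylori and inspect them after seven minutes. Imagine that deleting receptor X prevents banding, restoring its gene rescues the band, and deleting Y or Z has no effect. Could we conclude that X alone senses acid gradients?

The case against Y and Z rests on an outcome surviving one loss, which is just what a spare route would allow.

| Part | Plant | Lamin | Bacterium |
|---|---|---|---|
| Disabled | Cell-to-cell transport | Assembly | Y |
| Possible cover | Sap, other channels | Anchor | Z |
| Readout | Bleaching | Rim location | Band |

Y and Z could therefore both be sensors.

The table doesn't explain X, which raises a separate problem. This dose can lower the whole broth by about two pH units, and that is the probable reason why a bandless mutant may still flee gradients normally. Rescue confirms the gene's involvement in banding, but cannot distinguish gradient sensing from behaviour in acidified broth.

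Conclude only that X is required for banding after bulk acid addition. To assign sensors, supply 25–100 mM HCl from a needle at about 0.4 picolitres per minute, keeping bulk pH constant. Film the first thirty seconds, in which wild type should clear the tip. Compare all three single mutants and their combinations, including the strain lacking both Y and Z.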